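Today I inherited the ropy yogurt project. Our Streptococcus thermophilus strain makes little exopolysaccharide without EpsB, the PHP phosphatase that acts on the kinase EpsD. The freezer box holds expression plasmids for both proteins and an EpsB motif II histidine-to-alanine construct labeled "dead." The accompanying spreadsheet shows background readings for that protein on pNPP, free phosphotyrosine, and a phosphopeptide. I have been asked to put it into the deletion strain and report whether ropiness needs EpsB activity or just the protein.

Artificial substrates can all agree and still exaggerate a mutant's defect. Losing a metal-binding histidine can silence a PHP enzyme on small molecules while leaving it able to strip phosphate from its partner kinase. If this construct restored ropiness, I could not tell scaffolding from leftover catalysis. I need to see it fail on EpsD before I trust the label.

I'll start by building an alanine mutant of the motif III catalytic arginine, my best prospect for a true null, with histidine mutants in motifs I and III as backups.

For substrate, I'll express the EpsD kinase domain in E. coli and check that it comes out phosphorylated, supplying its activating partner if necessary. Each 50 µl reaction gets 5 µg of kinase, 5 µg of EpsB, and 1 mM manganese chloride at pH 8, for two hours at 37°C. I'll tune metal and pH on wild type first, since at pH 7 even that might look dead. Every run needs a wild-type tube, an EDTA tube, and a tube without phosphatase.

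From the immunoblots I'll take phosphotyrosine over total EpsD, then divide by that ratio in the tube without phosphatase. Only mutants that stay around one after prolonged incubation qualify. Complete dephosphorylation would not prove normal speed, which I would have to examine with earlier samples and less enzyme.

Then I'll complement with a qualifying mutant beside wild type, checking expression, folding, and cellular EpsD phosphorylation. No rescue from a sound protein would mean ropiness probably needs catalysis. Rescue with EpsD still hyperphosphorylated would favor a noncatalytic job.

The old construct may turn out to be fine. There is too little evidence to say how often these mutants mislead, or how they behave in cells, so I'll give it a lane on the first blot.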